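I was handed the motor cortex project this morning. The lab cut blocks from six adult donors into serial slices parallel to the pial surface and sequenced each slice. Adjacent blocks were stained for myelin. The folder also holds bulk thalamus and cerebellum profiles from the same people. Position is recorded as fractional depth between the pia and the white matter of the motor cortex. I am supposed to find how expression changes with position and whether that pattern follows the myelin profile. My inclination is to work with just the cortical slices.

Before I set anything aside, I should think about whether it could help. If I were deriving directional gradients across the cortical sheet from stereotaxic coordinates, I would keep the other structures in the partial least squares (PLS) fit. Such gradients may be stretches of axes running through the entire brain, and contrasts between structures can help locate them. I would then select cortex only for mapping, and check the gain against a cortex-only model, since it is not firmly established.

But my coordinate is depth within one cortical ribbon. It ends at the white matter, and the variation along it largely reflects cortical layers. A piece of thalamus has no value on that scale, and neither does cerebellum. Including them would mean inventing their positions. I am not cutting short any brain-wide axis, so the cortical slices are the right input.

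Here is what I will do.

1. I will remove poor libraries and barely expressed genes, normalize for library size, and take logs.

2. I will check that donors cover comparable depths, then center each gene within each donor across all of that donor's slices. This keeps the differences between layers.

3. I will fit PLS with expression as X and standardized depth as the response. I will choose the component count by leaving out whole donors, because neighboring slices are too similar to serve as independent tests.

4. I will refit on all cortical slices, calculate scores as T = XR using the fitted rotations, and see whether known layer markers vary sensibly along them.

5. I will average scores and myelin intensity in matching depth bins for each donor and regress intensity on the scores.

6. I will compare predictions for withheld donors with those from a smooth curve of depth alone. Both measurements change with depth, so their agreement by itself would say little about mechanism.

The thalamus and cerebellum files can stay in the folder.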